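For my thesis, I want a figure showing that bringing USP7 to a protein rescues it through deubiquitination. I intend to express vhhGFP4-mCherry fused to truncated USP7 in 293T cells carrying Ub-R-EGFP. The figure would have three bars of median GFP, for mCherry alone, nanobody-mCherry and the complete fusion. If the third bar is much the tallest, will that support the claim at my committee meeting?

Add a fourth bar for the identical fusion with catalytically dead USP7. In this system it can stand nearly as tall as the active bar, well above nanobody-mCherry, so your three bars cannot establish deubiquitination.

That background depends on tight binding. Rebuild the nanobody constructs with vhhGFP4 R35Q, which still recruits usefully but makes rescue require catalysis. Measure GFP a day after transfection, in cells with comparable mCherry. Base your claim on the gap between the active and dead R35Q fusions.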